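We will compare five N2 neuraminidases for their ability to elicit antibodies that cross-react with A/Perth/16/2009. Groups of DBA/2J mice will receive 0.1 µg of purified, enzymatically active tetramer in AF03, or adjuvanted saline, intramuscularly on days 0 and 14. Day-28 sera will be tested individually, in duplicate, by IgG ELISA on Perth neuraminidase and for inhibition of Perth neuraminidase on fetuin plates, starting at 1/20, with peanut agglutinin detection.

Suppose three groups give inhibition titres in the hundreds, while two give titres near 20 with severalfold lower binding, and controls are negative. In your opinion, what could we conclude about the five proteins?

Let's imagine our ranking proved wrong despite clean saline controls, and ask what they could have missed.

One candidate is antibody against a tag or tetramerisation domain shared by the immunogens and the Perth antigen. That could inflate ELISA binding, but such antibodies are unlikely to block fetuin cleavage strongly. To mislead us, they would have to create a roughly tenfold inhibition difference between similarly built proteins. With binding and inhibition moving together, recognition of the neuraminidase itself is much likelier.

Another is that the two weaker proteins were damaged or underdosed, which could matter at 0.1 µg. However, all five are purified, active tetramers given at equal mass in the same adjuvant, so gross misfolding is unlikely. They could still be less stable in the mouse or less immunogenic generally, but that would explain their weaker performance without reversing it.

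We can therefore conclude that three proteins elicit substantial Perth-reactive, neuraminidase-inhibiting antibody under this regimen, while two elicit much less. Titres near 20 sit at our assay's lower limit, so we should call them marginal and avoid ranking those two. The likeliest explanation is that the stronger three share more epitopes with Perth, particularly around the active site. If we want to separate antigenic distance from overall immunogenicity, we can test each serum against its own immunogen, where a high titre would point to antigenic distance. The comparison we set out to make stands without that, although protection would need a challenge experiment.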